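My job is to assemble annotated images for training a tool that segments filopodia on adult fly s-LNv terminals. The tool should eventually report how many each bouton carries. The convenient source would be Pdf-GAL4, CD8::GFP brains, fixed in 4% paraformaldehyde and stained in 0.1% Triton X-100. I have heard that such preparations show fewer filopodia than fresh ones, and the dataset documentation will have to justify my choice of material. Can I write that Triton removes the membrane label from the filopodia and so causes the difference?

No, that would turn one candidate into a finding. I can state that many thin filopodia can drop out of view after fixation and immunolabelling, even in a handsome arbor. I can add that processing is the likely culprit, though I cannot name the step. Label could wash out, or the structures themselves could break, and dissection or the reporter might generate some of those seen in fresh tissue.

This matters for the tool, since annotators cannot outline what an image does not show. A model could match their stained examples perfectly and still undercount. I need CD8::GFP brains dissected unfixed, mounted in saline and imaged at once by native fluorescence, with a consistent delay. A cytoplasmic marker can miss filopodia even then.

Before trusting the annotations as counts, I will score the same terminals blind while live, after fixative and after staining, with unfixed controls waiting equally long in saline. Rising control counts would suggest a dissection artefact.

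I will train on fresh images and document the difference without blaming Triton.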